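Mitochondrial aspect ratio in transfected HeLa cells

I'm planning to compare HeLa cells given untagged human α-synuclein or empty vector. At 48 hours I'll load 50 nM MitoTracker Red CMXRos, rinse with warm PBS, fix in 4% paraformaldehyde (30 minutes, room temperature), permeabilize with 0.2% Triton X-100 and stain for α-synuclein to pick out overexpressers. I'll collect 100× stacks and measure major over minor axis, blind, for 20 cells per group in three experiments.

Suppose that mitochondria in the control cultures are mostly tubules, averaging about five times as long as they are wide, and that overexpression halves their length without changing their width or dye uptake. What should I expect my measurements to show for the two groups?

Aspect ratio is length divided by width, so halving the length at constant width takes it from about 5 to about 2.5. The question is whether the preparation and imaging preserve that difference.

CMXRos is retained after aldehyde fixation and detergent treatment, and equal uptake means that thresholding should outline mitochondria similarly in both groups. Staining for α-synuclein lets you select the overexpressers, so untransfected neighbours will not dilute the effect.

Optical blur is worth a quick estimate, because mitochondria are not much wider than the roughly 0.25 μm resolution of a good 100× objective. A tubule measuring 2.5 by 0.5 μm might appear about 0.55 to 0.6 μm wide, with proportionally little change in length. That lowers its ratio to roughly 4.3, while one half as long reads roughly 2.2. Since the true width is the same in both groups, blur scales both values down similarly and leaves the contrast almost intact. A twofold change should also stand out from cell-to-cell variation with 20 cells per group in each of three experiments, using the experiment means as your replicates.

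You should therefore see mostly tubules in the controls, with a mean aspect ratio of roughly 4 to 5, and shorter rods and ovals in the overexpressers, at roughly 2 to 2.5. That is a reduction of about half.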